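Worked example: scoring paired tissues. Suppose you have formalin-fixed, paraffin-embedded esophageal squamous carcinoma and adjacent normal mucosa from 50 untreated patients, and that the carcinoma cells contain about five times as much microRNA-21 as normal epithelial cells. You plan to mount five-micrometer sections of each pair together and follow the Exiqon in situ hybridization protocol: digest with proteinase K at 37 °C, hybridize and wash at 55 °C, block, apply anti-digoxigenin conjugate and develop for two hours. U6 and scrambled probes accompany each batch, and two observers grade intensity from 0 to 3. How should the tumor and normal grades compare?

The method uses a digoxigenin-labeled locked nucleic acid probe, which binds tightly enough to stay on a short microRNA during washing at 55 °C. Proteinase K opens the fixed tissue to the probe, and alkaline phosphatase on the antibody conjugate deposits a blue precipitate where it has bound. Until the stain saturates, more target gives more color.

Digestion and development vary between slides, but each tumor shares a slide with its own normal mucosa, so this variation moves both grades in the same direction. It is unlikely to hide a fivefold difference across 50 pairs. Nuclear U6 staining confirms that RNA is accessible, while the scrambled probe shows the background.

The carcinoma should therefore grade higher in most pairs, with cytoplasmic staining of roughly 2 to 3 against 0 to 1 in normal epithelium, and occasional ties. A Wilcoxon signed-rank test on the paired grades should show a clear difference. Because the scale is ordinal, it establishes which tissue has more microRNA-21 without measuring the fivefold ratio.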